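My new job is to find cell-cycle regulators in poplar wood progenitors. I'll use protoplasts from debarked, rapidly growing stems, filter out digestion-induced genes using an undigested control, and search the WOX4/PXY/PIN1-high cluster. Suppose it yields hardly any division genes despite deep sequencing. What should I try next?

People will blame digestion stress for crowding the list, but the control already lets me remove that signature.

I'd question having chosen my cells by three markers alone. Other lineages can carry a supposedly private label, and their traits get attributed to the intended cells. In macaque cortex, an antibody for pyramidal neurons also catches what are probably interneurons.

In my sample, most initials will have gone with the bark, while rays can express all three genes. I could be searching an endpoint and overlooking the real precursors. Other groups' experience is mixed, so I need evidence from my own stems.

In situs for those genes could falsely reassure me, since rays thread through young xylem. Instead I'll microdissect rays, vessels and fibers, three replicates each, and match clusters to their whole transcriptomes before assigning direction. If mine matches rays and expresses photosynthesis genes, I'll move the search to the unassigned clusters where meristem genes peak.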